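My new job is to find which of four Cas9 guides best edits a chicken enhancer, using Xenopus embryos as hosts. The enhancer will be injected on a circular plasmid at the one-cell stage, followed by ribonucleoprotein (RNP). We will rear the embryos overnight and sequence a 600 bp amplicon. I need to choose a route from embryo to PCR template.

The reaction I care about belongs to one compartment, but its substrate can sit in others. Whenever a measurement takes in the untouched compartments too, a strong local effect shrinks towards nothing. In blood vessel lining cells, the regulator DLC1 blocks activation of the signalling protein Rho at the bottom membrane, yet whole-cell assays miss this amid active Rho elsewhere.

My responsive compartment is the nucleus, surrounded by a great deal of frog cytoplasm. Plasmid stranded there would add unedited sequence, and I might reject all four guides.

This is probably why whole zebrafish embryos can hide plasmid indels, although frogs need their own check. I will extract DNA from nuclei washed twice through a cold 1 M sucrose cushion, confirming by microscopy that the pellet contains them. A guide of known activity should give more plasmid indels there than in the cytoplasmic fraction. Zebrafish plasmid assays also use about double the genomic RNP dose, so my titration will begin there.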